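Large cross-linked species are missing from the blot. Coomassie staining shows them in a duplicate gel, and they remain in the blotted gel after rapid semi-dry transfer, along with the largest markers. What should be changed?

Switch to wet tank transfer and give it longer. The large species and markers are still in the gel, so the rapid semi-dry run simply isn't getting them out. Try 30 V overnight at 4°C in 25 mM Tris, 192 mM glycine, 10% methanol and 0.05% SDS, onto 0.45 µm PVDF prewetted in methanol. The SDS keeps large proteins moving, and the lower methanol limits gel shrinkage and precipitation.

A more open gel also helps. Use a 1 mm, 3 to 8% Tris-acetate gel with its recommended transfer buffer, or a 6% Tris-glycine gel if your monomer will stay on it. Leave the stacking gel attached, since the biggest species may be there.

Afterwards, stain the gel with Coomassie and the membrane with Ponceau. If material remains in the gel, raise the SDS to 0.1% and drop the methanol to 5%. Put a second membrane behind the first on this trial, because the monomer may pass through. If it does, use 0.2 µm PVDF.

If you only have semi-dry equipment, use the high molecular weight programme and extend it to 20 to 30 minutes within the manufacturer's limits, watching for overheating. Should the largest species still refuse to move, a cleavable cross-linker such as DSP lets you separate them unreduced, then soak the gel in 50 mM DTT to release the subunits before transfer.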